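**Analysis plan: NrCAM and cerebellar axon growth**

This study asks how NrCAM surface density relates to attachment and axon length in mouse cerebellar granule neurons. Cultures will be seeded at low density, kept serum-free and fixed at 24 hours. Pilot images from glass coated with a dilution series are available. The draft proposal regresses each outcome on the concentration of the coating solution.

We recommend estimating both curves from NrCAM tethered by its membrane-proximal end to hexagonally arranged gold nanodots, surrounded by polyethylene glycol (PEG). On conventional coverslips, background growth attributed to cell-derived proteins could flatten either regression despite real activity.

Each outcome will be analyzed separately against density, calculated as 1.155 × 10⁶/d² molecules/µm² for spacing d in nanometers, assuming single occupancy. Because such masking is not consistently reported, uncoated controls will test for it here. Batches will qualify for analysis only if PEG-only surfaces remain essentially free of cells throughout culture.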